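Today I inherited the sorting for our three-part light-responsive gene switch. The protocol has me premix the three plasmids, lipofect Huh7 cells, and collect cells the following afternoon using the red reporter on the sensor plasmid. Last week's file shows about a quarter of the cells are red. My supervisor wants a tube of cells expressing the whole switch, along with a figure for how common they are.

Red tells me about the sensor alone. Thousands of plasmid copies can enter a cell without being expressed, and perhaps only half of my expressing cells will show all three parts. More DNA is unlikely to fix that. I need a separate reporter on each plasmid, single transfections for compensation, and leave-one-plasmid-out controls to set each threshold. Then I will count and collect only live singlets above all three thresholds. That half is thinly supported outside one cell line, so I will check it by dividing my all-positive count by my any-positive count.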